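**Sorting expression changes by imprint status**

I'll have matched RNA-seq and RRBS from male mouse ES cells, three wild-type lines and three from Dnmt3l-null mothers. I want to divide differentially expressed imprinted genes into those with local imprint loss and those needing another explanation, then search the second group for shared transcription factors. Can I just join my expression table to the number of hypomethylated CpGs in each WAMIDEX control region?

RRBS reads scattered restriction fragments, and your count for a region includes only the significant CpGs on those fragments that also fall within its catalogued boundaries. In these cells, about half to nearly all hypomethylated CpGs at Zac1 and Grb10 lie between or beyond the WAMIDEX intervals. Your join could therefore send a gene with severe imprint loss into the transcription factor search.

Prepare the methylation column this way:

1. Test CpGs individually across the genome, starting with at least 20 reads per sample, a change of at least 25 percentage points and q ≤ 0.01.
2. Examine the gaps and flanks of each control region, especially where its count is low.
3. Merge or extend intervals to capture adjoining hits that go from about 50% in wild type to very low methylation in the mutants. Keep a record of the changes.
4. Recount, setting aside loci with no covered CpGs as unassessable.

Join the expression table to these revised counts, and search for shared factors only among genes whose control regions are covered and retain their methylation.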